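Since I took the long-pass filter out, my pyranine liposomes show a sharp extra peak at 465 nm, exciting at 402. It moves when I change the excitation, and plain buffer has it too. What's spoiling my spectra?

That is the Raman peak of water, and nothing is wrong with your liposomes. Water scatters a little light at about 3400 cm⁻¹ below the excitation energy, which for 402 nm falls at 465 nm. This is why it moves with the excitation and appears in plain buffer. Your filter was simply blocking it.

What to do depends on what you are measuring.

1. If you only need the 511 nm band, put the filter back or start the scan at about 485 nm.

2. If you need the weak protonated band near 440 nm, leave that filter out and subtract a blank recorded with identical settings. Dye-free liposomes at the same lipid concentration are best, since they also match the scattering. A long-pass filter near 420 nm will cut scattered excitation light while passing most of that band, though the Raman peak will still need subtracting.

3. If subtraction leaves a bump or dip, scale the blank slightly until the sharp feature vanishes. You can also excite near 360 nm, which moves the Raman peak to about 410 nm at the cost of some signal.

For pH ratios, blank each excitation wavelength separately. Exciting at 455 nm puts the Raman peak near 538 nm, where it can hide on the side of the main emission band.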